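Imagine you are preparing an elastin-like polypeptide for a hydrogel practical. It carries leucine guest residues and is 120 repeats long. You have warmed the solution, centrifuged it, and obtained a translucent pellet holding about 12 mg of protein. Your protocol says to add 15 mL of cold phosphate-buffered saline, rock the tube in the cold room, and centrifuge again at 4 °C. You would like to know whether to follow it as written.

Yes, follow it. The thing to ask before any cold spin is whether your protein will be back in solution, because whatever remains precipitated goes out with the contaminants. That is a real concern for short leucine chains of around 20 repeats, particularly above about 0.4 mg/mL. They can remain clumped well below their assembly temperature, so they call for minimal warm time and bath sonication on ice.

Your concentration is 0.8 mg/mL, and your guest residue is leucine, but look at the length. At 120 repeats, this chain is comfortably within the range that redissolves on cooling. You have no reason to add sonication or extra buffer.

So add your 15 mL, rock the tube in the cold until the pellet has dissolved, spin at 4 °C, and keep the supernatant. I should say that laboratories do not all see the same dependence on length. When you run your usual gel, include a lane of the cold pellet to confirm that little product stayed behind.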